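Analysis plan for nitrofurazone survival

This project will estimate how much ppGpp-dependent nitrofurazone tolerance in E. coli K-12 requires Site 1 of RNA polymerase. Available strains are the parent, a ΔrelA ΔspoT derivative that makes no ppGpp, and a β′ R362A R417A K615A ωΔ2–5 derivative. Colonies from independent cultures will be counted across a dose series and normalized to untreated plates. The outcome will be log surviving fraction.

The conventional analysis would treat the available polymerase mutant as fully inactive at Site 1 and credit its remaining tolerance to other targets. We will avoid that assumption, because this allele retains most guanine contacts and can greatly understate the site's contribution.

Our primary strain will instead carry β′ K615A I619A D622A Q623A with unaltered ω. Before interpreting survival, we will mix increasing concentrations of purified elongation complexes with 0.1 µM radiolabeled ppGpp and spot them on nitrocellulose. We will fit fraction bound = Bmax × C/(Kd + C), keeping complex concentration C at or below 12.5 µM to limit precipitation. Affinities will therefore be approximate. We will require clear parental binding and negligible pocket-mutant binding. The older allele will also be assayed, since its residual binding is unproven.

At each dose, we will compare the pocket mutant with the parent and the ppGpp-null strain, expecting it to approach the null. We will also introduce the pocket mutation into the null background. Added sensitivity at doses with measurable survival would indicate a ppGpp-independent polymerase defect.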